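When does "no different from the control" fail to mean "normal"?

Malaria parasites can be engineered to lose a transport protein when a drug is withdrawn. Those kept on the drug may grow well yet already transport poorly, possibly through incomplete restoration of the protein. Withdrawal then appears harmless.

Geochemists estimate weathering products by subtracting what they can extract from fresh rock. Freshly crushed rock can yield more than weathered rock, probably from newly broken surfaces, so real products disappear in the subtraction.

Both references have already moved in the direction being tested.

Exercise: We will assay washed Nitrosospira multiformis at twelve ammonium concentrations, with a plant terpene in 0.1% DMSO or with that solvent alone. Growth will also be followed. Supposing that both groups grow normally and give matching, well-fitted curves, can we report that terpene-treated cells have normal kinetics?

Solution: No. The solvent group, like the engineered parasite or crushed rock, is an altered reference. Any slowing shared by both groups cancels, so depressed kinetics could pass as normal and an overlapping terpene effect might be missed.

By an unknown mechanism, 0.1% DMSO can lower apparent Km and Vmax together by 10% to a third, leaving growth and fit quality intact. This species appears more sensitive than Nitrosomonas europaea, though evidence across labs is mixed. Add solvent-free curves from the same four or so independent cultures, and claim normal kinetics only if both parameters match those within a preset tolerance.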